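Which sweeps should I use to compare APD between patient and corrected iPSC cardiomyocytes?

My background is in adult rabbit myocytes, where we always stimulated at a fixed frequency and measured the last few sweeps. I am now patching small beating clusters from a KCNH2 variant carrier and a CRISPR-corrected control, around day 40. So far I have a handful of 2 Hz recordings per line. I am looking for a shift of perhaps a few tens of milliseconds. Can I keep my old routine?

In a cluster that beats by itself, voltage drifts upward between beats, and the point it reaches helps shape the next action potential. Faster hERG closure can push that point more positive, probably altering which other channels are available. A stimulus interrupts the drift, so two lines that differ naturally may look alike when driven. Your rabbit cells rested at a steady voltage, where this need not arise.

The main change is therefore to analyse unstimulated beats fully. Commit to two endpoints, spontaneous and paced APD90, with a correction for testing both.

On gaining access, leave the holding current off and save one to two minutes of regular activity. Next apply 3 ms pulses through the pipette at 1.2–1.3 times threshold, at 1 Hz, until APD levels off after roughly a minute. If the clusters escape, choose the slowest frequency that holds both lines. Try lower frequencies, reaching 0.2 Hz if they let you, and finish with 2, 3 and 4 Hz.

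State what proportion follows each frequency. Your 2 Hz routine risks keeping only the shorter action potentials, so draw paced conclusions from about 1 Hz downward.

For each condition, average at least ten stable beats in a row for APD20, APD50, APD90, amplitude, cycle length and maximum dV/dt. Note the diastolic trough and also the take-off voltage just before the upstroke or pulse. The trough alone can miss the effect.

If the lines separate only when unstimulated, ask which beats faster. Longer APD at an equal or faster rate is hard to blame on rate. Longer APD at a slower rate calls for comparing overlapping cycle lengths. Correction formulas can overshoot, so validate them against your paced sweeps.

A sluggish upstroke, extended APD20 and a raised take-off that normalises with pacing suggest a diastolic origin. This account rests on very few lines, so check yours with slowly paced monolayer field potentials and hERG deactivation measurements. Normal current density does not exclude altered gating.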